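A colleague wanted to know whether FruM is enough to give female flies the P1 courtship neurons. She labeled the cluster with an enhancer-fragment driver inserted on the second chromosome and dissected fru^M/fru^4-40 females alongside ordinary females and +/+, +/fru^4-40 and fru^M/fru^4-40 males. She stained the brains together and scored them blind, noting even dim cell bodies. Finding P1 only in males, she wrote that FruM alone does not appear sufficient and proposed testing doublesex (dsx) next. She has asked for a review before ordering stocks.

Her reading is sound, and she should order the dsx stocks.

Missing neurons in a masculinized female can mislead when her second fru allele is wild type. The male Tk-GAL4 neurons, for example, are only partly specified in fru^M/+ females, yet fully specified when the same single copy of fru^M sits over the fru^4-40 deficiency. Had she used fru^M/+ daughters, I would have asked her to repeat the work over the deficiency before turning to another gene.

Her females are already fru^M/fru^4-40, so that explanation is excluded. Her driver also lies outside fru, which is on the third chromosome, and so it does not alter the locus as the hypomorphic fru^FLP knock-in would. The three male groups show that the alleles themselves do not abolish the cluster or its labeling.

An absence that persists under these conditions makes a dsx contribution plausible, and P1 is known to depend on dsx. She can keep her conclusion as written, give the complete genotypes in the figure legend and start the next crosses.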